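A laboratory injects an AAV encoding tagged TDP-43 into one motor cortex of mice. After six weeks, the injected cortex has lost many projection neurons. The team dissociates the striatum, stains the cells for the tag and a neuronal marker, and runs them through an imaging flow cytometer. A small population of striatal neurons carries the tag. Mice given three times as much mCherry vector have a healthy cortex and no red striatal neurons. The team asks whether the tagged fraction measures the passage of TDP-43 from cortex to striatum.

**Question 1. Does the mCherry result make protein transfer the likelier explanation?**

It does not. Vector particles may travel to terminals, escape when those terminals break down, and transduce striatal neurons, which then synthesize tagged TDP-43. This is a leading explanation here and could account for every positive cell. The mCherry mice kept their terminals, so even a tripled dose never tested it. The same reporter can turn up downstream once the projection degenerates.

**Question 2. Which animals should the team add?**

First, they should establish a toxic and a subtoxic TDP-43 dose in sectioned brains. Percent survival is 100 times the source neuron count on the injected side divided by the count on the opposite side. Terminals need a marker specific to the cortical input, since sprouting can conceal losses in general synaptic stains.

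They should then compare four groups: the subtoxic dose, the toxic dose, mCherry alone, and mCherry mixed with the toxic dose. Capsid, promoter and survival time must agree throughout, and both mCherry groups need equal total particles. The mixture matters most. Red striatal neurons appearing only there indicate nonspecific spread and point toward vector release. If the tag appears without mCherry, despite degeneration and sensitive detection, protein transfer gains support.

**Question 3. What else is needed before naming a mechanism?**

The case for vector release rests on indirect evidence, and cells might instead absorb spilled reporter protein. The team should perform in situ hybridization for transgene RNA and assay sorted striatal neurons for vector genomes. Whole striatum is unsuitable because it includes cortical axons. Protein with neither nucleic acid supports transfer. Any treatment that shrinks the tagged fraction must also be read beside cortical survival, because saving axons could simply reduce vector escape. For now, they should report tagged striatal neurons after degeneration and state that protein transfer and vector transfer remain indistinguishable.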